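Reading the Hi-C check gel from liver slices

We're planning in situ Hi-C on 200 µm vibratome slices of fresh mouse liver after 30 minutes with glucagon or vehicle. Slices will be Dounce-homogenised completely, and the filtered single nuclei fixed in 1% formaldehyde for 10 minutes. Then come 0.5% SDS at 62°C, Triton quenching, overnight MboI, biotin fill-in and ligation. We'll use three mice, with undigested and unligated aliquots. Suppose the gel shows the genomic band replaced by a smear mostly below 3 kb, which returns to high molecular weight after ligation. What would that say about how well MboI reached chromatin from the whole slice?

It depends on what the enzyme actually has to get through. A 200 µm liver slice is around eight to ten hepatocytes thick, and if you fixed and digested it intact, the centre could lag behind the faces. In your protocol, though, the slice is gone before formaldehyde or MboI arrives. Nuclei from every depth are mixed in one suspension, each roughly 10 µm across and permeabilised with SDS. A few micrometres of diffusion during an overnight incubation is no obstacle, wherever that nucleus started.

Could the gel represent only a favourable subset? That would matter if homogenisation stripped off the outer cells and left cores on the filter, but complete Douncing removes that concern. Losing some fibrous vessel material would not select against the middle of the slice. With crosslinks reversed as usual, an aliquot samples the pooled DNA by mass, so a substantial undigested population would remain visible near the top. A few percent of resistant nuclei could escape notice, which is too little to change this check's conclusion.

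Liver nucleases could also generate a smear, especially since the nuclei are isolated unfixed. However, your undigested aliquot retains its genomic band, which argues against appreciable damage during preparation, and the return to high molecular weight fits restriction ends that were filled and joined. As for size, GATC occurs every few hundred bases in mouse DNA, but crosslinked nucleosomes protect some sites. Fragments mostly below 3 kb are therefore what a good Hi-C digest looks like, even though not every site has been cut.

So that gel would mean MboI reached and cut the bulk of the chromatin in nuclei drawn from the whole thickness of the slice, and that the products ligated well. You can be quite sure of that reading. With the same pattern in glucagon and vehicle samples from all three mice, go on to shearing and library preparation.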